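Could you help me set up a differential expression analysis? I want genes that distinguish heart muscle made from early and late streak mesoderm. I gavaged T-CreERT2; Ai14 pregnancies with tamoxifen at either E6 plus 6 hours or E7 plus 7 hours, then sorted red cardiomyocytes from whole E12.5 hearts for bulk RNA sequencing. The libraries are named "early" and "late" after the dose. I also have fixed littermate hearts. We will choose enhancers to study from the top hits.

Establish what the "early" libraries contain before fitting anything. Tamoxifen acts for at least a day, and T is weaker in the early streak. Your first dose may label late mesoderm about three times more completely than early mesoderm, so those libraries probably mix both.

1. Section the littermates and divide labelled by total myocardial area in each chamber. Heavy atrial and outflow label after the first dose indicates mixing.

2. Compare chambers within each heart, then across dose times. Regions that lose label first as dosing is delayed derive from the earlier cohort. Expect these to be ventricular.

3. Collect new early material with Foxa2-CreERT2 induced at E6 plus 21 hours, which spares atria. Remove the outflow tract and sort cardiomyocytes. Budget for roughly a tenth of the ventricle labelling and some blank hearts. Moving your T dose to E5 would give sparse label without proven selectivity.

4. Process fresh late samples alongside, and test expression with litters as replicates. Before choosing enhancers, remember that hits may reflect chamber identity as well as exit time.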